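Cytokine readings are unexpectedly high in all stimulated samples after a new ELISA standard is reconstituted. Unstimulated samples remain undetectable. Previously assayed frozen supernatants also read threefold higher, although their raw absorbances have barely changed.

The new standard is almost certainly about threefold weaker than the concentration assigned to it. Your old supernatants give the same absorbance, so the samples and detection are behaving as before, but a lower curve converts that signal into higher values. Unstimulated samples stay undetectable because they have no signal to inflate.

Overlay the old and new curves using raw absorbances. The new one should need about three times the nominal concentration to give the same signal. Then check these causes in order:

1. The reconstitution or dilution was wrong for this lot. Vial contents often change between lots, so the usual volume can give the wrong concentration. Check the label and certificate against what was added, including the dilution to the top standard. If you find a documented error, enter the true concentrations and refit without rerunning.

2. The standard dissolved incompletely or lost activity. Spin down a fresh vial, add the specified diluent, and leave it for at least 15 minutes with gentle mixing. Make dilutions just before use in polypropylene tubes with the recommended protein-containing diluent.

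3. The analysis template is wrong. If the raw standard absorbances match well for well, look for a changed top concentration or sample dilution factor.

4. The lots are calibrated differently. Suspect this if a second, carefully prepared vial gives the same shift, and send the supplier both curves with a request for a replacement.

If the paperwork doesn't settle it, run the suspect standard, a fresh vial and any remaining old lot on one plate in duplicate, with three previously assayed supernatants. If the fresh vial restores their original values, discard the suspect preparation. If the lots still disagree, an independent standard, ideally a WHO reference, can show which is right.

Avoid simply dividing the affected results by three. Rerun them or use a conversion measured on that comparison plate, and freeze single-use aliquots of pooled supernatant as a control for every future plate.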